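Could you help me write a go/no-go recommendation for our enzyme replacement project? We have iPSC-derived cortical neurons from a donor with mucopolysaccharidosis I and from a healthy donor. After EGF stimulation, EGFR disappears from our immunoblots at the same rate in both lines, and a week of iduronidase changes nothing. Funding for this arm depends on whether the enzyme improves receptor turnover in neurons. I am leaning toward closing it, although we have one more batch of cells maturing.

Hold the recommendation and use that batch to test a second receptor. Your EGFR assay had no deficit for the enzyme to correct. Storage disease neurons can clear EGFR normally while retaining the coxsackievirus and adenovirus receptor (CAR), which enters through lipid rafts, and enzyme can restore CAR clearance.

1. Prepare healthy, patient and enzyme-treated patient neurons.
2. In separate wells, bind EGF or the CAR ligand, recombinant canine adenovirus type 2 fiber knob, at 200 ng/mL for 15 minutes at 4°C.
3. Switch to ligand-free medium at 37°C. Harvest at 0, 0.5, 4 and 24 hours for EGFR and at 0, 0.5 and 2 hours for CAR, adjusting until healthy neurons show clear loss.
4. Express each receptor/actin ratio as a percentage of its baseline, and compare groups separately for each receptor.

If CAR persists in patient neurons and falls after treatment, you have grounds to continue. Evidence for this pattern is thin and comes from mucopolysaccharidosis VII, so your cells may differ. If both receptors clear normally, limit your recommendation to those two.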